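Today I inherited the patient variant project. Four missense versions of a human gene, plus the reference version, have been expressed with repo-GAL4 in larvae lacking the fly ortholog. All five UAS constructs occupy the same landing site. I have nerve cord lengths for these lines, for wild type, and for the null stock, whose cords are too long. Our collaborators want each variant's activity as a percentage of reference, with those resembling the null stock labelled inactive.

What would zero activity look like? It would be a null larva that still carries repo-GAL4, and nobody has measured one. The driver is a lethal insertion in a glial differentiation gene and can add substantially to mutant cord length. A variant that matches the driverless stock might therefore be doing considerable work, and I would wrongly call it inactive.

I need to repeat the measurements with driver-only nulls (D) included, keeping the driver chromosome and reporter constant and selecting non-Tubby larvae. For each construct with mean length R, I will estimate D − R and its confidence interval. Provided the reference clearly rescues, relative rescue is 100 × (D − R for the variant)/(D − R for the reference). This score includes any reversal of the driver's effect, which I should tell our collaborators.

The enhancement is not established across mutants, so I will raise plain nulls (M) too. If the interval for D − M is tight around zero, the old baseline will do. Until then, variants resembling the null stock get the description "did not restore normal length."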